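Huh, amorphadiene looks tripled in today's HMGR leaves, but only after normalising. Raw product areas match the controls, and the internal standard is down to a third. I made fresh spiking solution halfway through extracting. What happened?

Most likely the fresh spiking solution is about a third of the old concentration, and the HMGR samples got the new batch. Dividing by a third of the standard triples the result, so these data show no evidence of more amorphadiene.

Sort the internal standard areas by extraction order and look for a step at the changeover. Then dilute both solutions identically and inject them back to back. If they differ threefold, correct the affected samples by the measured ratio, checking against a fresh standard to see which solution is right.

If they match, check the pipette setting and spike volume, then re-extract spare tissue. Next time, make one batch for the whole experiment and alternate control and HMGR samples.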